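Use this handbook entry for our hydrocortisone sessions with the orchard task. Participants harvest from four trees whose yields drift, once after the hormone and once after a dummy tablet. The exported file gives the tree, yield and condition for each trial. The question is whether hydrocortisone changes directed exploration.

Most people first add a previous-choice bonus, but older repetition then resembles uncertainty avoidance and may mask the drug effect.

1. Update every tree's trace from zero each session, H_i ← H_i + α(1[i chosen] − H_i), because habits outlast one trial.
2. Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] to isolate exploration, φ. Use Kalman means μ and, provisionally, the count U of distinct alternatives sampled since i.
3. Allow hierarchical drug shifts on β, φ, ρ and logit α, since habit strength and duration can both change.
4. Compare with α = 1, because evidence for masking remains limited.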